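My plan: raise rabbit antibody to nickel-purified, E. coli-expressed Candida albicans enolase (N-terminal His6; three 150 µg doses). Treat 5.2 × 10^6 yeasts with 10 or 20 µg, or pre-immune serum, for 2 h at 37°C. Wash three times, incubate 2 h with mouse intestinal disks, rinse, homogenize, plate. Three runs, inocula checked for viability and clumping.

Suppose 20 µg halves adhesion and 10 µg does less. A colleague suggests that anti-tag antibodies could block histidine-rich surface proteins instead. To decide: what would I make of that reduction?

The colleague's explanation requires three things together. The rabbit must make substantial antibody to the tag, that antibody must recognise native proteins exposed on the yeast, and those proteins must account for about half of adhesion. Six histidines are a small and usually weak epitope beside roughly 440 residues of strongly immunogenic enolase. Anti-tag antibodies also generally need a run of consecutive histidines, often with its neighbouring sequence, so a protein that is merely histidine-rich is a poor target. If, as a rough allowance, a few percent of the induced antibody recognised the tag, it would amount to less than a microgram in the higher dose. That small, cross-reacting fraction would have to cause the effect while the much larger anti-enolase fraction did little, even though enolase is present on the Candida surface. This is possible but unlikely.

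Antibody could also lower colony counts by killing or agglutinating the yeasts. A twofold fall would require substantial death or aggregation, which the viability and clumping checks on the treated inocula should reveal.

A remaining limit is that bound IgG is bulky and may obstruct molecules next to enolase. That affects how firmly enolase can be called the adhesin itself, but does not undermine the finding that targeting it reduces attachment. The three washes also make a direct action of free antibody on the tissue unlikely.

The reduction is best read as dose-dependent inhibition by anti-enolase antibody, relative to pre-immune serum, supporting a contribution of surface enolase to intestinal adhesion. It does not mean that enolase supplies exactly half of adhesion, since blocking may be incomplete and other adhesins remain. The tag suggestion does not warrant changing the plan. If a direct answer is wanted, the antibody can be preabsorbed with an unrelated His6 protein, and the inhibition should persist.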